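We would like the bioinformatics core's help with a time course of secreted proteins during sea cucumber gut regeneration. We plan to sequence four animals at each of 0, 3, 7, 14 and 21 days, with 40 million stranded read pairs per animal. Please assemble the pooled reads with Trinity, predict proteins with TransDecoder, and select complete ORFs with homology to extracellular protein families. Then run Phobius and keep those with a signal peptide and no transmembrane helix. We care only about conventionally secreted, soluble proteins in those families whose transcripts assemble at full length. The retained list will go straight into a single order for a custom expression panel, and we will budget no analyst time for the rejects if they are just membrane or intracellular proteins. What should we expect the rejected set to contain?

Extracellular-family homology often rests on domains, such as EGF, lectin and immunoglobulin folds, that also occur in receptors or intracellular proteins. Many rejects should therefore be just what you expect. What matters for your budget is whether a fully assembled, soluble secreted protein could join them.

Fragmented transcripts and unconventional secretion are outside your scope. Confusion between signal peptides and membrane helices should be modest, since Phobius models both together. However, it needs the correct N-terminus, and a full-length transcript does not guarantee that TransDecoder supplies one.

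TransDecoder initially extends each ORF as far upstream as it can. If the 5′ UTR has no in-frame stop, the ORF can run to the transcript's edge and be labelled 5′ partial, even though the whole coding sequence is present. For a 90-base UTR with equal base frequencies, the chance of no stop in 30 codons is (61/64)^30, or about 24%. Longer or AT-rich UTRs and start-site refinement reduce that figure, but any uncorrected cases fail your completeness filter before Phobius sees them.

An ORF labelled complete can also begin at an in-frame ATG upstream of the real start. The added residues push the signal peptide inward, where Phobius may miss it or call it a transmembrane helix. The family match survives, so the result looks like an ordinary membrane or intracellular reject. This is probably the rarer error, and deeper sequencing would not reliably fix either.

Expect mostly true membrane and intracellular proteins among the Phobius rejects, but also a minority of wanted proteins lost across the two filters through misassigned starts. I am fairly confident that some will be lost, though I cannot say how many.

Because you have only one order, budget a short rescue pass. Retest family-matching rejects, including 5′-partial ORFs, from each methionine preceding the conserved domain, then check any that pass against the N-termini of secreted homologs before adding them.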